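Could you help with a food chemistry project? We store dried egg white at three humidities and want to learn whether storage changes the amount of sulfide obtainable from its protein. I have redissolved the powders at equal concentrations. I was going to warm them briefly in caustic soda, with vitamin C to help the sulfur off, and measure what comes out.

Skip the vitamin C and heat the protein with just 0.2 M trisodium phosphate, 0.12 M SDS and about 40 mmol/L zinc acetate, all as final concentrations. Give 0.5 mg portions a full 45 minutes at 95 °C, capped and shaking, before assaying the washed pellets. Alkaline release requires no reducing agent, and vitamin C can cost you much of the yield in hot caustic soda. The phosphate also gives more repeatable results. These conditions rest mainly on serum albumin, so verify the heating time with egg white.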